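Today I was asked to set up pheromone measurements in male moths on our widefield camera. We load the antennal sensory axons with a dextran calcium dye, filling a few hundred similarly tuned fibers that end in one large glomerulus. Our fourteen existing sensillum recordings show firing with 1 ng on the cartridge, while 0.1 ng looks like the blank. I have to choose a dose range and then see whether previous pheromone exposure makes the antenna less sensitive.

I should extend the camera series to 0.1 ng and below. Stopping at the electrode threshold would assume that fourteen separately sampled cells reveal everything that hundreds measured together can. A camera needn't resolve individual fibers to sum their light, so convergence can help despite dye limitations and background fluorescence.

I'll take a plausible rate increase, Δr, from the spike curve and the confidence interval at 0.1 ng, measure the firing rate's standard deviation across trials, σ, and calculate d′ = Δr√N/σ. If Δr/σ is 0.2, then 225 fibers give at most 3. Shared fluctuations and scattered light will cost some of that, and I have no established threshold shift for moths.

I'll therefore outline the glomerulus as a single region, average ΔF/F across puffs for each male, and see whether the response beats the blank and climbs with loading.

For the exposure question, I'll record spike dose-response curves in exposed and naive males too. Adaptation can reduce firing while sparing terminal calcium, so identical images wouldn't prove unchanged sensitivity.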